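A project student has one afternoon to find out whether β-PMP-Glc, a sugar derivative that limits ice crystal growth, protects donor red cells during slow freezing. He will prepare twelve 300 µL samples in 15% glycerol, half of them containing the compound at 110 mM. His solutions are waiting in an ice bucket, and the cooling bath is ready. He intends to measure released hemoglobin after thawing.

**1. Most people would mix on ice and freeze at once. What would that do?**

It would make a useful additive look damaging. Expect integrity about 10–20 percentage points under the glycerol control, whereas 5–10 minutes at room temperature should put it about as far above. The control barely responds to incubation, so it gives no warning.

**2. How should he prepare the samples?**

He should stagger the additions so that every tube, including controls, spends 10 minutes at room temperature before cooling. Longer is not safer, because the benefit declines by half an hour. This timing has little independent support and no established mechanism. He can check it later by comparing 0, 5, 10 and 30 minutes, warm and cold, each against glycerol alone.

**3. Would half the dose at least give half the protection?**

He cannot assume so. At 55 mM, this compound can do worse than no additive. Cutting either the dose or the warm exposure can reverse its effect, so each condition needs its own freezing test.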